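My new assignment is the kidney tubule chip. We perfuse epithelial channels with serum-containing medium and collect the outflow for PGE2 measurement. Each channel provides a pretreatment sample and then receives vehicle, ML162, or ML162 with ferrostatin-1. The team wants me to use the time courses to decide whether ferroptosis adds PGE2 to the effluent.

Normally I would scale each trace to its starting value and call a flat co-treatment trace a rescue, but that starting sample never saw ferrostatin-1. The compound can lower resting prostaglandin output, so a flat line might be suppression canceling stimulation. That effect is known from mouse fibroblasts, and I must measure it in tubule cells.

So I need parallel channels receiving only ferrostatin-1, with matched flow, serum and collection times, plus cell counts and viability. For a preset window, each channel gives one concentration. I will compare ML162/vehicle with co-treatment/ferrostatin-1 through the interaction term of a log-scale two-way ANOVA, reporting concentrations and confidence intervals. A block beyond the resting effect means the latter ratio is close to one and clearly smaller. Similar ratios settle nothing. Perfusion dilutes everything, so the inhibitor-only effluent must stay above our quantification limit.

I will also perfuse an unseeded chip. A damaged epithelium may just let incoming oxylipins pass unconsumed, so ML162 effluent must exceed both that chip's and the vehicle's before I report net release.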